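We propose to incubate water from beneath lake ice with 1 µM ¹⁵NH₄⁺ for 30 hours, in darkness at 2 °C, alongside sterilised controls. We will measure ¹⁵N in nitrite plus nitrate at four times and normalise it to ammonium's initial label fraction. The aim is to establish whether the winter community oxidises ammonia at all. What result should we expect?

The analysis carries an opening value through the whole incubation, and a calculated rate is wrong to the extent that such a value shifts. This one may well shift, as the community regenerates unlabelled ammonium. That would matter if the conclusion depended on a modest difference between rates: unequal dilution could account for a 10–15% treatment effect, and I would request ammonium tracking or parallel ¹⁵NO₂⁻ bottles.

The authors, however, ask only whether oxidation occurs. Dilution can weaken their signal, but cannot put excess ¹⁵N into nitrite or nitrate. If oxidisers are measurably active, they should expect labelled product to rise in live bottles and stay flat in sterile ones. I recommend proceeding as written, testing the live slope against the controls and reporting any rate as apparent.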